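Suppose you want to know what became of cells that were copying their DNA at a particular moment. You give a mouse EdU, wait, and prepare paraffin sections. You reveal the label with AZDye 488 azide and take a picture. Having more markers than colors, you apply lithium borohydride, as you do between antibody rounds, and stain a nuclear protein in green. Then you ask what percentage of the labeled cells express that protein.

You may well get nearly all of them, whichever protein you chose. Experience with antibodies tells you that borohydride wipes out this sort of green dye. Yet the clicked EdU goes on glowing, even if you treat it again. Your second photograph is the sum of the old label and the new stain, and because both are nuclear, it looks entirely believable.

You have two ways to get a real answer. Once you have clicked, give up that channel and put every subsequent marker somewhere spectrally distinct. Or, if the antibody has to be green, let it go first. Photograph it, apply 1 mg/mL lithium borohydride for fifteen minutes, see that the field is dark, and then do the click, which works perfectly well on treated tissue.

I should tell you that this rests on qualitative observations in paraffin-embedded mouse tissue, and the reason for it has not been established. So check your own material. After bleaching, and before any new antibody, take a picture at the exposure you plan to use next. Whatever you see would be counted as your marker.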